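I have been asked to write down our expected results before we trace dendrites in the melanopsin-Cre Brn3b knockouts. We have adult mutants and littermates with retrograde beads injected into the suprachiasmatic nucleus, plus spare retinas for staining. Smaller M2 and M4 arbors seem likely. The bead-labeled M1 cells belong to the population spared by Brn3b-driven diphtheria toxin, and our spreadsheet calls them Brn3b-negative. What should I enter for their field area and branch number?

That label arose from a cross that sorted continuously varying expression into dead or alive. Survivors could still make a little Brn3b and need it. I will measure background-subtracted in situ signal in bead-labeled control cells, with mutants checking specificity.

If transcript is present, I will enter smaller fields and fewer branches. Arbors diminish as Brn3b falls across subtypes, and normal M1 size is no lower limit. I will compare matched regions and ask for activity recordings, expecting less precise entrainment. The evidence is modest, so our first tracings must supply the magnitude.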